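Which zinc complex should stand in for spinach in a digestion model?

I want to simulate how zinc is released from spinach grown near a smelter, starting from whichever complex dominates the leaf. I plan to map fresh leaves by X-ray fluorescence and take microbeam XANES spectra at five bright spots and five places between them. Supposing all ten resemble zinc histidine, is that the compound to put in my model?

Most people would average the ten spectra and use the best match. But in zinc-rich spinach, points on and off hotspots can look alike, with histidine-like hotspots, while ground bulk leaf looks closer to zinc malate. Your points are local evidence.

Get a bulk spectrum, using the same zinc foil calibration and fitting standards. Because your model hinges on the ligand, and grinding might alter it, measure the points and a broad intact area at one beamline, then grind that tissue and remeasure. Choose your compound from the bulk result, using the intact spectrum if grinding changes it.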